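A biochemist who adds a large excess of a membrane-permeant reagent naturally assumes that every target gets modified. For a cysteine on a transporter's inner face, too little may actually enter the cell. Binding is then only partly inhibited, and modification looks less damaging than it is. Raising the detergent until inhibition stops increasing exposes the error.

The general difficulty is that a response reflects both the state of a target and the share of it that was reached.

Consider a worked case.

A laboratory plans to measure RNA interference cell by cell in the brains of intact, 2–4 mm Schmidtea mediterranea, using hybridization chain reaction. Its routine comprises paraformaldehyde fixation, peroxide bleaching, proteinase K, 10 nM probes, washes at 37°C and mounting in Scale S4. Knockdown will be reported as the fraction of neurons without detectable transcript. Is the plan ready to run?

The probes face overlying tissue much as the cysteine reagent faces a membrane. A poorly reached neuron resembles a silenced one, so the reported fraction would run high. The remedy differs, however, since an SDS detergent soak does nothing useful here.

The plan needs three changes. First, replace proteinase K with DEEP-Clear S1, applied for 30 minutes at 37°C after bleaching. Digestion mainly extends labeling inward, whereas S1 also makes cells markedly brighter and gains nothing from added protease. It probably loosens fixed tissue, although this is unproven. Second, give four 30-minute probe washes at room temperature, which yields about three times the signal. Third, mount in ProLong Glass, because Scale S4 abolishes this fluorescence and would leave every neuron blank. Before scoring knockdown, confirm in single optical planes that the deepest neurons of control animals are clearly labeled.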